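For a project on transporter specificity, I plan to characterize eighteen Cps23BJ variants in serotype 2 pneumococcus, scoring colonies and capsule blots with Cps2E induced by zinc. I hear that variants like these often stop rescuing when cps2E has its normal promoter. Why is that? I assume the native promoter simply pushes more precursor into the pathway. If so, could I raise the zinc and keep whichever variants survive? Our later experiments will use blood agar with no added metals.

The effect is real. Expect roughly two-thirds of such variants to be unable to support growth with native Cps2E control, even when they retransform cleanly and make capsule under selection.

Your explanation is likely, but it has not been established. Losing the flippase kills these cells only when precursor enters the pathway, so a larger supply could overwhelm a weak variant. These variants also rescue only partially to begin with, giving less than half the normal capsule, smaller colonies and mild shape defects. However, differences in added metals or flippase expression could be responsible too. Raising the zinc takes you further from your final medium and cannot stand in for the intended strain.

I would proceed as follows.

1. Take a strain with native cps2E control and an inducible second copy of the serotype 2 flippase.
2. Introduce each of the eighteen alleles at the native flippase locus, keeping the second copy induced throughout.
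3. Include the native flippase and unmutated Cps23BJ at that locus as controls.
4. Spot serial dilutions on your blood agar with and without inducer. The induced plate shows that each strain is viable, and the plain plate asks whether the variant can take over.
5. For those growing on the plain plate, delete the second copy to rule out leakiness, then check growth and capsule again.

Put the faint producers through this along with the others. Cps29J, a natural flippase, also yields less than half the usual capsule and still supports impaired growth with native entry, so a weak blot alone is no reason to drop an allele.

You do not need to resolve the mechanism to choose. Continue with the variants that pass step 5, and describe the others as rescuing only under your zinc selection conditions.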